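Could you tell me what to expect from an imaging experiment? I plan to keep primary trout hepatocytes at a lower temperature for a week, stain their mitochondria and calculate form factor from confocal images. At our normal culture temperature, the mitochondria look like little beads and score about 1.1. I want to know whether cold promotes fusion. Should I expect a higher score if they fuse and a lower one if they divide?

Expect elongation to raise the score, but division could raise it too. Your beads already sit near the minimum of 1, and buds or unresolved clusters make an outline less round, just as lengthening does. That geometry holds for any dotted baseline, though what cold does in your hepatocytes needs checking.

Compare object length and area with controls imaged the same day, and view the high scorers with the labels hidden. Longer, smooth tubules favor elongation, while small dumbbells among smaller fragments favor fission. Report any rise as reduced circularity, and name a direction only when size and shape support it.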